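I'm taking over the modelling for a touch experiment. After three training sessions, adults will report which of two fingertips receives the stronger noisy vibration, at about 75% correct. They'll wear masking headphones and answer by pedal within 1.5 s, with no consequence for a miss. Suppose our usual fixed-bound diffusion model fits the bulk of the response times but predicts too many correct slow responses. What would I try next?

After three sessions these people will know how long a trial lasts, and nothing in the model represents that knowledge. Anyone who can sense the end coming may lower the bar for answering as it draws near. If that happens here, the slowest pedal presses will reflect hardly any net difference between the fingers, while the model credits them with a full threshold's worth. I could raise drift variability to pull slow accuracy down, but enough to approach chance would predict many misses, and I might wrongly conclude that touch is very inconsistent from trial to trial.

In motion judgements, an unpenalized window can be enough to take accuracy gradually to about chance at the deadline, with very few omissions. Even there the findings conflict, and for touch it is only a suspicion.

So I'll count misses per person, fit a two-piece logistic curve to single-trial accuracy, and read it at 1.5 s. A decline alone won't persuade me. I want it steep, ending near 50%, and accompanied by rare misses. Then I'll fit a collapsing-bound model with its shape free, keeping drift variability in both candidates, and compare their predicted omissions and late accuracy as well as BIC.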